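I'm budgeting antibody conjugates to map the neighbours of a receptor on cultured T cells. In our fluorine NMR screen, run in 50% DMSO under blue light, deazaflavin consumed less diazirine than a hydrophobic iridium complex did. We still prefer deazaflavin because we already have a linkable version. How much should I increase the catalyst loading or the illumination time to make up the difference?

Remeasure deazaflavin in PBS before changing either setting. Your screen probably understated it, because the illuminated catalyst makes dimethyl sulfone from DMSO and degrades more rapidly in doing so. Your cells will be in buffer, so you could be compensating for a shortfall that disappears there.

For each sample, mix 980 µL of PBS (pH 7.4), 10 µL of 10 mM diazirine and 10 µL of 1 mM deazaflavin. The DMSO stocks contribute a tolerable 2%. Seal, sparge for 10 minutes with argon, and expose to 450 nm light for 1, 2, 5 or 15 minutes. Add 100 µM 4-(trifluoromethyl)benzoic acid as the fluorine reference. Conversion in percent equals 100 × (1 − R/R₀), where R is diazirine signal over reference signal and R₀ is its dark value.

Don't apply a correction factor to the old numbers, as the evidence is too sparse to supply one. Use the new curve to choose a starting range of exposures, then set time and loading with a small conjugate batch in aerated buffer. Base the budget on that pilot, since equal conversion can give unequal protein labelling.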